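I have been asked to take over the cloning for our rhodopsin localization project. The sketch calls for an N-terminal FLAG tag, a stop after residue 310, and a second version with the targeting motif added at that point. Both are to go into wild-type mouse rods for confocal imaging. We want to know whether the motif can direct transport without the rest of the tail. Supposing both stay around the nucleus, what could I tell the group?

Very little about the motif, I think. Residue 311 is the lysine flanking the last transmembrane helix, and both designs drop it. Tailless rhodopsin in these rods needs that lysine as well as the motif. Both planned proteins will sit in the ER, and I would be blaming a signal that works.

So I need two more plasmids. One ends in a short native stub containing the lysine, and the other has the lysine followed by the motif. The stub stops me from crediting the motif with something the lysine does alone.

For each rod I will divide outer segment FLAG signal by the total, using full-length, untargeted and ER-resident proteins as benchmarks. I should expect around a third delivered with lysine plus motif, so plenty of signal will remain behind.

To address whether it travels unaided, I will repeat the key constructs and benchmarks in rhodopsin-knockout rods, where it stays mostly in the cell body.

Today I will order primers for all four endings, and I will clone lysine plus motif first.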